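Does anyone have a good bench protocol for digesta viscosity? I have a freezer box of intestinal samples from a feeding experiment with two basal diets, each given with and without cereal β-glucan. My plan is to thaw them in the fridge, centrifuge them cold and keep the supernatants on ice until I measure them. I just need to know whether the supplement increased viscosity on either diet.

**Best answer:** Add a second reading after heating at 80°C for 10 minutes, and do it for the controls too. Keeping everything cold risks a false negative. Thawed β-glucan digesta can be as runny as control digesta, yet become tens of times thicker, or more, once heated. The likely explanation is that freezing clumps the polymer and heat redissolves it, although that is unproven.

1. Thaw and mix each sample, setting some whole digesta aside.
2. Spin at 12,000 × g for 10 minutes and divide the supernatant between two tubes.
3. Seal one, give it 10 minutes at 80°C, mix it and let it cool. Its partner stays unheated.
4. Measure both under the same conditions, such as 20°C and 129 s⁻¹. Pick a cone that can cope with a rise of over a hundredfold.
5. Report both values. Within each basal diet, subtract the heated control from the heated treatment. Heat alone can roughly double control viscosity, so an unheated control is the wrong baseline.
6. Analyze log-transformed values or fit a gamma model with a log link, because the spread can be enormous.

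The evidence behind this is limited, and three checks are sensible, though not validated. First, use your reserved digesta to compare heating before and after spinning, then stick to one order. Spinning first may throw away aggregates, while heating first may extract polymer that never dissolved in the gut. Second, add lichenase to a heated, cooled aliquot. A drop toward the control points to β-glucan. Third, if you can get new samples, read them fresh and again after freezing, with and without heat. Stored divided by fresh estimates recovery.

Call the heated result recoverable thickening capacity. Physiological values are best obtained from fresh, unheated material, and no supernatant reading includes thickening by insoluble particles.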